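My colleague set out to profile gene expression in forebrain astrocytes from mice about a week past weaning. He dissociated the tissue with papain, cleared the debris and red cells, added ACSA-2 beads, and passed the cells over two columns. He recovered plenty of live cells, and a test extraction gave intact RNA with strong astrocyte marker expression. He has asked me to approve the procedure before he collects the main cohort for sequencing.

What stands out is that nothing in this workflow removes intact oligodendroglia, which are plentiful at four weeks. Some probably share the ACSA-2 antigen and so stay on both columns. His preparation could be only three-fifths astrocytes and about one-third O4-positive cells while still showing strong astrocyte markers.

I recommend a depletion ahead of the ACSA-2 beads. Keeping the cleared suspension at 2–8°C, he should block Fc receptors for 10 minutes and add anti-O4 beads, dosed by the datasheet, for 15 minutes. After washing, he should apply the cells in 500 µL to a rinsed MS column on the magnet and wash three times with 500 µL. The combined effluent goes into his existing selection. Adding both beads together would trap the astrocytes too.

Something near 85% purity is plausible, though not well established. Before approving, I would want one suspension sorted both ways, with yields and staining for ACSA-2, O4 and viability. If O4-positive cells prove rare without depletion, he can keep his procedure. Otherwise he should deplete, aiming for 5–10% or fewer in every group.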